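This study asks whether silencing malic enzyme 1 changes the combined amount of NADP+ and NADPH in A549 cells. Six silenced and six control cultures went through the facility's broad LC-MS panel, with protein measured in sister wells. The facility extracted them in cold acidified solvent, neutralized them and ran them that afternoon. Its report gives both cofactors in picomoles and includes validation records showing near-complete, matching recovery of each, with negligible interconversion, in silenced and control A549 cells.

The analysis will use the existing measurements. A broad panel can misstate the direction of an NADP change when generic extraction or storage lets the cofactors decay unequally between groups. Here, the extraction and assay have already been validated for both forms in these cells under both conditions, so no new cultures are needed.

1. For each culture, we will add the picomoles of NADP+ and NADPH and divide by the milligrams of protein in its sister well.

2. We will compare the natural logarithms of these totals by Welch's t-test, treating each culture as one replicate.

3. We will exponentiate the difference in means, silenced minus control, and its 95% confidence limits to obtain the fold change and its interval.

4. We will plot all twelve totals, with the oxidized and reduced forms shown alongside.

An interval wholly above one will be reported as an increase, and one wholly below as a decrease. If it spans one, we will call the direction unresolved. The methods section will cite the facility's validation.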